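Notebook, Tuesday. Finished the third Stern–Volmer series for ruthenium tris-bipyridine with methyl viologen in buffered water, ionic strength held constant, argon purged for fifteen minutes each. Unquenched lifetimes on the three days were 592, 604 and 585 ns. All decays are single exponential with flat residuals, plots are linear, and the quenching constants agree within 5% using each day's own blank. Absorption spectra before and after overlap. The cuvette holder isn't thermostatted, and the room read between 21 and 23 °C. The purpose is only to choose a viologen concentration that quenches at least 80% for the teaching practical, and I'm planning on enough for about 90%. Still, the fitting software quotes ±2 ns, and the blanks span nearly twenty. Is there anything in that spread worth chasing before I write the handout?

No, there's nothing here worth chasing. The blanks average 594 ns and all lie within 2% of that. The software's ±2 ns describes the fit to one decay and doesn't include changes between days. A two-degree temperature range and slight differences in residual oxygen can comfortably account for the spread, and using each day's own blank already allows for most of it.

It makes no difference to the choice, either. For 90% quenching I need τ₀/τ = 10, so I'll use a viologen concentration of 9 divided by my mean Stern–Volmer constant, rounded up to something convenient. A 3% shift in lifetime moves the quenching by about 0.3 percentage points, and reaching 80% takes less than half that concentration.

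In the handout I'll give the lifetime as about 0.6 µs, specify the same buffer, ionic strength and purge, and have each group measure its own blank. I'll add that a blank near 400 ns usually means air has got in, and supply the viologen as a stock solution because of its toxicity. Time to write it.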